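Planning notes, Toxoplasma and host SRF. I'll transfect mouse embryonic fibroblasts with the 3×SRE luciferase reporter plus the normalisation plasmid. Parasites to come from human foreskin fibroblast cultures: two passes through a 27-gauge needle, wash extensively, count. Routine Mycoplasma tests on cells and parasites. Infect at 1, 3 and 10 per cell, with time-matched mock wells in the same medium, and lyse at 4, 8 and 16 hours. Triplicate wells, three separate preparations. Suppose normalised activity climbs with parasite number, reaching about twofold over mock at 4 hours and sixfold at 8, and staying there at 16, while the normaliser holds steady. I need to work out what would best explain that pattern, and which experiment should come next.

The signal rises with dose while the normaliser stays steady, so it reflects more reporter output and not a shrinking denominator. The rise by 4 hours precedes most parasite division, which points to an event at or soon after invasion. The plateau could represent sustained transcription balanced by luciferase turnover, and need not mean that signalling has stopped.

One alternative is material from the foreskin fibroblast cultures, since serum factors and cell lysate can stimulate an SRE and would also scale with the inoculum. However, extensive washing should dilute soluble factors by orders of magnitude, and the mock medium is matched. Some debris will pellet with the parasites, but it is an unlikely source of a sustained sixfold response. Mycoplasma is already covered by testing.

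A second question is specificity. Infection might stimulate the reporter backbone, although the steady normaliser argues against a general increase in expression, and tandem SREs make SRF the likeliest mediator.

The best explanation is therefore that Toxoplasma activates host SRF-dependent transcription early and in proportion to infection. The next experiment should ask what the parasite must do to trigger it. At 8 hours, compare live parasites with heat-killed parasites, parasites separated by a fine-pore insert, and parasites pretreated with mycalolide B and washed, which can attach and discharge rhoptries but cannot invade. Include a mutated-SRE reporter and identically processed uninfected fibroblasts. Activation without invasion, but requiring live contact, would favour an injected or contact signal. A requirement for invasion would favour effectors exported from the vacuole.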